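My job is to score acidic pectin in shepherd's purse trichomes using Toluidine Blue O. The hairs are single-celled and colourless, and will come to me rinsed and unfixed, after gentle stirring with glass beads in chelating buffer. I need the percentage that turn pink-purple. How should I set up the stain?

Pigment masking the dye is the obvious fear, but these hairs have none.

More important is that they will probably arrive undamaged, and an unbreached surface can keep a reagent from its target. A chemical aimed at the inward side of a membrane transporter can look feeble until detergent lets it into the cell. If my dye is held back too, I will report too little pectin.

In Arabidopsis, vortexed trichomes colour within five minutes, while stirred ones need about an hour, probably because they are intact. For this species I can only suspect the same. I will start with 60 minutes in 0.01% dye, dark and at room temperature, and also examine aliquots at 5, 30 and 120 minutes, with vortexed hairs as a dye control. A rising stained fraction would indicate slow uptake, and I will score where it levels off.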